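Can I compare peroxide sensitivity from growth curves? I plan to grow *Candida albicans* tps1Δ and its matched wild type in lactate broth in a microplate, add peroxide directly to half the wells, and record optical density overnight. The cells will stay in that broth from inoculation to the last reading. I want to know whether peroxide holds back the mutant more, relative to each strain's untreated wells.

Yes, you can. Handling becomes a problem when this mutant is grown on lactate and then diluted in PBS for colony counts. The buffer costs it viability, and dividing by unstressed counts need not remove that loss. Your cells, however, remain in their broth throughout. Whatever makes PBS harmful, they never encounter it, so you have no diluent to validate. Run replicate cultures as planned, compare each treated curve with the same strain's untreated curve, and report a stronger inhibition of the mutant as greater sensitivity of its growth to peroxide.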